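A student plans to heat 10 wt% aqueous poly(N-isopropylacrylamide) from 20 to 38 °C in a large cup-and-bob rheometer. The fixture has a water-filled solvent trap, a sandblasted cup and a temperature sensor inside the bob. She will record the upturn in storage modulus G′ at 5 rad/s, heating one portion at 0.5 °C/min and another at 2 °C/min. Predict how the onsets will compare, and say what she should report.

Model answer: Evaporation is the obvious concern, but the solvent trap keeps it small over such short, mild runs.

More important is that temperature is measured outside the sample while both are changing. During steady heating, specimen and thermometer each fall behind the heat source. The reading minus the true sample temperature is roughly the heating rate times the difference between the sample's lag time and the sensor's. It can therefore have either sign.

If heat enters through the cup here, it crosses the solution before reaching the sensor. The faster run may then show the lower onset, and she could wrongly conclude that rapid heating promotes association. Turbidity cloud points, which rise with heating rate, are no guide to this instrument.

Fast heating can make a transition read too low in a cup and bob, although the trailing sensor is an untested explanation and findings differ between laboratories. She should establish the direction herself with several rates from 0.2 to 2 °C/min, loading fresh solution each time because associations dissolve slowly. A thermocouple in the liquid should reveal any offset. She should report the value from the slow range where rate no longer matters, and call it a pre-gel onset, since G′ can turn upward before either gelation or clouding.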